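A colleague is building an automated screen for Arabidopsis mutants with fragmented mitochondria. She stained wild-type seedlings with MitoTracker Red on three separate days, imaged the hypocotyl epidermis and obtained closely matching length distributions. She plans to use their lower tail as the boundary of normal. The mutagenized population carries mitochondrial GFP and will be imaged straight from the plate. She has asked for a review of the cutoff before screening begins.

This cutoff could flag healthy plants as fragmented. MitoTracker Red can make Arabidopsis mitochondria look larger and longer than protein markers do, so ordinary unstained seedlings may fall below a boundary learned from stained ones. Agreement across days cannot expose an error present on every day.

She should rebuild the reference from the unstained parental GFP line, matching the screen's cell layer, light history and segmentation. She can then calculate one median length per seedling and place the cutoff in the lower tail of those medians. Because reporters can disturb shape too, important hits need confirmation with a differently targeted marker.

A borrowed correction factor will not rescue the old data, as the evidence is too thin to supply one. To learn what her protocol does, she can compare stained and mock-stained parental seedlings in the GFP channel. Using each group's mean of seedling medians, the percentage bias is 100 × (stained / mock − 1), reported with a confidence interval across seedlings. Her existing numbers should be labeled as stained lengths that may overestimate native length.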